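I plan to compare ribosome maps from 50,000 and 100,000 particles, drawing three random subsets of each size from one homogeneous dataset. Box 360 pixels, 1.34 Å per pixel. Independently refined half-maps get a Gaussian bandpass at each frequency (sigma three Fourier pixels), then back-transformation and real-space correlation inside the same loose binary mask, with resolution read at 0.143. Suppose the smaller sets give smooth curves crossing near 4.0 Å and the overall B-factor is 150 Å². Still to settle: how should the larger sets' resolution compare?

Doubling the particles should improve resolution. The usual B-factor relation adds 2 ln(2)/150, or 0.0092 Å⁻², to 1/d², taking 4.0 Å to about 3.7 Å, well short of the 2.68 Å Nyquist limit.

The Gaussian window could distort this by blending neighbouring frequencies, but it would need a sharp feature near the crossing to shift one curve much more than the other. These curves are smooth, and the expected crossings lie near Fourier pixels 121 and 129, almost three sigma apart. Any small offset will be largely shared, since the filter and mask are identical.

The prediction holds: expect roughly 3.7 Å, with the three subsets showing the scatter.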